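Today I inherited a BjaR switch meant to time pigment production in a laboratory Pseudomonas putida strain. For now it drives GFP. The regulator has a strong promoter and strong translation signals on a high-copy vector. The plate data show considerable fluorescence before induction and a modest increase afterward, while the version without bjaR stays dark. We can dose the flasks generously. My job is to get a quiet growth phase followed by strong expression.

I suspect surplus BjaR is activating without ligand, so a stronger output promoter would probably just leak more. Making far less BjaR could lower background and raise induced expression together. I will design ribosome-binding sites for roughly 1% of current translation and below, leaving GFP alone. This behavior is known from E. coli, so I need full titrations against the original in our host. Sensitivity should suffer first, which generous dosing covers. I will keep the best on/off ratio among designs whose half-maximal concentration is ten to twenty times below our dose.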